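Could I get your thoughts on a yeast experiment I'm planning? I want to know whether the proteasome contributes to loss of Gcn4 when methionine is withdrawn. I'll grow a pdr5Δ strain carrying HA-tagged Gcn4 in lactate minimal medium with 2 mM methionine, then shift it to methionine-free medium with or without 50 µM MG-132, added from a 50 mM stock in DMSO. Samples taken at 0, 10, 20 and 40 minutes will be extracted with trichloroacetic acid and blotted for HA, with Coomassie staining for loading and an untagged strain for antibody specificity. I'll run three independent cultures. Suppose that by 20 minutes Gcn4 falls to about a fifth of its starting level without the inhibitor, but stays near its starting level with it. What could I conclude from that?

Let's follow a cell through the shift. It is growing on lactate with plentiful methionine, making and destroying Gcn4 continuously. We remove the methionine, and its internal pool starts falling. MG-132 enters and, with Pdr5 absent, is poorly pumped out. At sampling, trichloroacetic acid stops proteolysis, so we capture the cell's state at that moment.

Could the transfer itself mislead us? Washing and waiting can briefly starve cells and alter Gcn4 translation, but both arms share that experience. A slow onset of inhibition would let Gcn4 escape early and shrink the difference, so it cannot explain the protection we see.

Could the inhibitor instead raise synthesis? Blocking the proteasome reduces amino acid recycling, which could activate Gcn2 and increase Gcn4 translation. To explain everything, that would have to sustain a fivefold difference within 20 minutes while leaving Gcn4 destruction essentially untouched. That is unlikely for a short-lived, established proteasome substrate. The accompanying DMSO is only 0.1%, also an implausible cause, although we should match it in the control.

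We can therefore conclude that proteasome activity contributes substantially to the loss of Gcn4 after methionine withdrawal, most simply by degrading it. We have not shown that withdrawal speeds up degradation, because reduced synthesis with continuing rapid turnover could give the same blot. If we want that further answer, we should compare Gcn4 half-lives with and without methionine.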